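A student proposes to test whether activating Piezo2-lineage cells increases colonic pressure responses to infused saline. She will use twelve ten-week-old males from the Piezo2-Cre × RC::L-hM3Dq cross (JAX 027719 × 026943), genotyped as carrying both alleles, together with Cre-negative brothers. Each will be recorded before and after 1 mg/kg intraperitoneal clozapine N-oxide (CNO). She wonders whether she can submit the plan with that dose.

**1. When is an ordinary CNO dose dangerous in this cross?**

It is dangerous when the recipient is a female with both alleles. CNO activates the engineered receptor hM3Dq in her Piezo2-lineage cells, and in young adult females 1–3 mg/kg is fatal. Much smaller amounts, above about 0.01 mg/kg, cause labored breathing. A dose chosen in males must therefore never be carried over to their double-positive sisters.

**2. Does that danger apply to any of the student's animals?**

No, it does not. Her experimental mice are young adult males of exactly the cross in which males tolerate 1–3 mg/kg. The reason for the sex difference is unexplained, but their tolerance holds whatever the explanation turns out to be. Her Cre-negative controls do not switch on the receptor.

**3. What should she do?**

She should submit the plan as written, with no need for a low-dose pilot or viral targeting. She will record each baseline, inject 1 mg/kg CNO, repeat the infusion, and compare the change in pressure amplitude between the two genotypes.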